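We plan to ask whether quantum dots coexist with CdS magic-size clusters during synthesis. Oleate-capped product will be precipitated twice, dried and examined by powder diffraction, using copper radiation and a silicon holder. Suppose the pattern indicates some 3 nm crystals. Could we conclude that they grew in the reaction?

The claim concerns the flask, but the evidence comes after processing, which can itself add variety to a sample. Radiochemists can put one mirror-image form of an amino acid ester into hot fluorine labelling and recover both, probably through base carried in with the fluoride. Here, precipitation could supply the crystals, and we would overstate their abundance in the reaction.

So we could not. Oleate-capped clusters can form dots during purification, by an unknown route and inconsistently between laboratories. Compare crude and washed absorption spectra, since a longer-wavelength band appearing only afterwards implicates the workup. Make diffraction powders with phenylacetate from the start, checking them likewise. Control temperature through drying, storage and measurement, because 15 °C and 50 °C can drive even powders toward different isomers.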